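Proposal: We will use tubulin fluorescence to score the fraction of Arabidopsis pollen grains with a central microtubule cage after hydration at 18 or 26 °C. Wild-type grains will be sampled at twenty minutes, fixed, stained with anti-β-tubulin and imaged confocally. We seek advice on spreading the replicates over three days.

Review: Replication helps only if the fluorescence reports the structure. When a tagged subunit is the reporter, too little may assemble to stand out from the rest, and every replicate misses the same filaments. That may be why tubulin fusions can look diffuse in Arabidopsis grains, where a LAT52-driven MAP4 microtubule-binding domain reveals arrays. Laboratories differ on this, so anyone imaging live should check their marker against antibodies.

These applicants, however, have no fusion protein. They stain the grain's own tubulin, which is how the missed arrays are seen in the first place. They should proceed as planned, running both temperatures on each day with fresh plants, scoring blind, and treating plants as the replicates.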